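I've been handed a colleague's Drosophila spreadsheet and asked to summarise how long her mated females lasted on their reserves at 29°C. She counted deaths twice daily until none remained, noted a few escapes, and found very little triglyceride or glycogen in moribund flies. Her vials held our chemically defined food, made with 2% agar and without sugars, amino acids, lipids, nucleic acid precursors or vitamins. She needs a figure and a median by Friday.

I should plot an ordinary Kaplan–Meier curve and report its median. My hesitation with starvation data applies when flies were kept on something like PBS agar, where they can die days before their stores would have given out. In that case I would ask for a new run with dietary minerals and buffer retained.

Her recipe already retains them. Taking those nutrients out of the defined food leaves its salts, trace metals and buffer, which is exactly what I would have requested. The low triglyceride and glycogen near death also support reading these times as the approximate span of the reserves. I see no reason to repeat or adjust anything.

I'll enter each death at its scoring time, censor the escapees when they were lost, and look over the individual vials for handling accidents. For the confidence interval, I'll resample whole vials, because flies housed together are not fully independent. The legend will give the strain, sex, temperature and medium, since the number belongs to those conditions. The reserve measurements can go beside the curve.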